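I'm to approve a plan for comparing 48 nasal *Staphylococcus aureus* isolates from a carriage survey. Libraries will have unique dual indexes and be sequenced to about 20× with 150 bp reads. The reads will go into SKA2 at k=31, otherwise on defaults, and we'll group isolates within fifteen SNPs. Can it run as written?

Reads assigned to the wrong sample would be most people's concern, but the dual indexes cover that.

I'm less comfortable applying a preset cutoff to thin data. When a rule expects a strong signal, its mistakes fall on real cases with weak ones. Immunologists meet this with Thetis cells: count only those showing the marker RORγt, and much of the dimmest subset goes missing.

My dim cells would be true k-mers seen fewer than five times, SKA2's default minimum. Their average coverage is at most 20 × 120/150, or 16, before the quality filter takes its share, and each site must pass in both isolates. Distances would shrink, and I'd group isolates that belong apart. I might have guessed at a few percent, but this default can cost most of the SNPs.

So I'll amend the plan. We'll run `ska cov`, including the shallowest samples, inspect the fit and trough, and build with that `--min-count`. It will probably be 3, giving about 90% recall. I'll compare groups across thresholds and cross-check unstable ones by read mapping.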